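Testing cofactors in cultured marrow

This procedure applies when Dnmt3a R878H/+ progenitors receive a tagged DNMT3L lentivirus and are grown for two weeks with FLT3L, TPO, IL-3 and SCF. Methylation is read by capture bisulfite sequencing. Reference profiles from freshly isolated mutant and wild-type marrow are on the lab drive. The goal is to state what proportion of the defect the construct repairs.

A quick comparison with fresh mutant marrow will overstate the repair, because cells with residual DNMT3A recover some methylation on empty vector alone. Sustained DNMT3A expression in culture is the probable cause.

1. Define regions from the fresh references and record the mutant mean M and wild-type mean W. Keeping these regions throughout makes the arms comparable.
2. Run a two-week empty-vector pilot and calculate f = (pilot − M)/(W − M). This matters most, since the size of the rise is poorly established.
3. Predict the control as C = M + f(W − M). Without a pilot, use 0.5, the cautious end of a guessed range of 0.25 to 0.5.
4. Power for an effect no larger than W − C, because rescue tops out near wild type. At constant variance, replication increases by about 1/(1 − f)².
5. Report (treated − C)/(W − C) with the measured, time-matched control, which removes the culture's contribution.
6. Include wild-type DNMT3A to confirm that the assay works, and Dnmt3a-null cells, which DNMT3L should not rescue. If null controls rise, check deleted-exon coverage, because undeleted cells can imitate recovery.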